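Counting cells infected by foamy virus is often left to a reporter switched on by the viral protein Tas. I read that most infected cells can stay dark, probably because their viral genomes are silent or defective. An independently driven marker reveals them.

Phage workers have similar trouble in finding hosts. A plaque takes repeated rounds of infection spreading through agar, so a phage may make none on a bacterium in which it multiplies in broth. Both tests ask for the event plus something further.

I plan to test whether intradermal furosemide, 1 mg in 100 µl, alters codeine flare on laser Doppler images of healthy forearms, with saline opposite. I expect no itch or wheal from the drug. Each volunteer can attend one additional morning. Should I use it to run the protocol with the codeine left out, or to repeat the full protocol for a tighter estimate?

Repeating makes sense only if absent symptoms mean unchanged perfusion, but symptoms have requirements of their own. Itch must reach awareness and a wheal needs leaky vessels, so these are my reporter and my plaque. The biology differs, but dilation could likewise go uncounted. I would credit it to a stronger codeine response, and replication would only make me surer of the error.

I'll leave out the codeine. Skin with no itch or wheal can show roughly 3 cm² of flare after saline, and about double after this much furosemide. Other labs' findings are mixed, so I need my own values. I'll image both arms before injection and each minute afterwards, on the same schedule as the challenge visit. If the drug's excess is similar with and without codeine, I won't claim sensitisation.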